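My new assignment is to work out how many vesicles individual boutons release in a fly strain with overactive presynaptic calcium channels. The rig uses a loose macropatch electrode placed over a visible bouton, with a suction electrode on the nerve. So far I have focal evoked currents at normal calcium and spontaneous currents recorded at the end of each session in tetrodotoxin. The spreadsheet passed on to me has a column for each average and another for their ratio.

I cannot trust that denominator yet. Indirect evidence suggests that hyperexcitable terminals release multivesicular minis even in tetrodotoxin or without calcium, and focal recording would still count each as one event. I need to leave out tetrodotoxin and reduce calcium, including inside the pipette, until about 80% of suprathreshold stimuli fail, finding that level separately for mutants and controls. From roughly 100 successes, I will take the first amplitude peak above zero and divide the normal-calcium current by it, keeping electrode position and seal unchanged. If the peak is one vesicle, still lower calcium should not shift it.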